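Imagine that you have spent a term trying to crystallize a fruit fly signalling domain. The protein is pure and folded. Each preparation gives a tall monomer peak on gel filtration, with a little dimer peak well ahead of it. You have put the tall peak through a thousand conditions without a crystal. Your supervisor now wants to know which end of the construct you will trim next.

Before ordering primers, notice that you have tested only one form of this construct. The dimer might crystallize, and you may be able to get plenty. When exchange is slow, that little peak can become the taller one after a few days in the refrigerator.

So keep up to half your next batch at four degrees and several milligrams per millilitre. Inject the same amount daily for three days or more, and follow dimer area over combined peak area. When it levels off, separate again. Stop waiting if nothing changes or the protein deteriorates.

Have your plates waiting, drop the valley fractions, and screen both forms immediately under identical conditions.

Now, if each pool turns back into a mixture, why not combine them? Because only one form may crystallize, and only while fresh. Interconversion gives you a deadline. Age first, separate last, and freeze any spare at once.

The evidence here is slender, so let the two sets of plates tell you. Then you can judge whether the construct needs trimming.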